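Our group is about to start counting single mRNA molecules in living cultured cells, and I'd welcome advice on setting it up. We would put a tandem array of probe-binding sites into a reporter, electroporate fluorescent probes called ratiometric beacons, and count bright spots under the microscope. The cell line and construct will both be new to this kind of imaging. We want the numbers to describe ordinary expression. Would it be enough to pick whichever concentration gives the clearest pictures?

Each spot arises when beacons gather on a transcript in a cell that is still making and degrading RNA. In HT1080 cells with a 96-site GFP reporter, 1.6–4.8 µM beacon raises reporter mRNA and protein at 24 hours, while a similar Chinese hamster ovary reporter shows no rise. If yours behaves like the first, clear pictures would show abnormal expression.

Check detection by titrating 0.05–4.8 µM, fixing at 5 hours, and performing single-molecule fluorescence in situ hybridization (FISH) against the coding region. Match spots in three dimensions, calculate the matched fraction of each kind, and take the lowest dose where matching plateaus.

Check expression separately, because FISH sees the same RNA pool as the beacons. Electroporate triplicates identically with no probe, that dose and 4.8 µM. Measure mRNA by quantitative RT-PCR at your imaging time and at 24 hours. Keep the chosen dose if it leaves expression unchanged, even if 4.8 µM raises it.

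"Can we count on a low dose being safe?" the scientist asks. "What if ours still pushes the RNA up?"

You can for that HT1080 reporter, where 0.4–0.8 µM works with counting between 30 minutes and 5 hours. Your system has to pass its own checks. If the RNA rises, lower the dose and repeat both. If no dose passes both, count by FISH in cells that never received beacons.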